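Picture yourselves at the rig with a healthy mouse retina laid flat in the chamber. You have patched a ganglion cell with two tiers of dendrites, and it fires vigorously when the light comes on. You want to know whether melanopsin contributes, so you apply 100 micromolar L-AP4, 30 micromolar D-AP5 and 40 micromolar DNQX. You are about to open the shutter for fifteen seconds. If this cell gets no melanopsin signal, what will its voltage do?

Most of you drew a flat line. I would draw a small dip lasting the whole step, perhaps with a burst at the end. That much DNQX can leave the OFF pathway partly running, probably through GluK1 kainate receptors on OFF bipolar cells. Darkness supplies a little excitation, light takes it away, and darkness brings it back.

Save your nearly flat line for when you have added one micromolar ACET, which blocks GluK1. Get there in stages, recording without drugs, then with L-AP4, then all three, then ACET too. Each time, cover about 11 to 13.5 log photons per square centimeter per second. Follow the floor of the trace beneath the spikes, compare its last five seconds with baseline, and examine the offset separately. ACET should largely erase the dip while sparing any slow melanopsin depolarization.

Now, this rests on one cell type, and other labs get mixed results. Population spike recordings may show nothing at all. So test it yourselves, and hold some cells equally long without ACET to rule out slow wash-in.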